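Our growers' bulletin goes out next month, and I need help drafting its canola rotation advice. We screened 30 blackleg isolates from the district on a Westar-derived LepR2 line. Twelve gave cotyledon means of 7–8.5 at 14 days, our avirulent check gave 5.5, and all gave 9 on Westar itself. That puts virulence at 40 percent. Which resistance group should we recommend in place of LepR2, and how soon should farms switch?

Hold the recommendation, because that 40 percent is unconfirmed. A Westar background can weaken resistance until avirulent isolates look virulent. This varies by isolate, so your one check cannot vouch for the others.

Mark the twelve as undetermined and rerun them on Topas-LepR2 and plain Topas, alongside several avirulent references and a virulent one. Require scores above 8 on Topas at 14 days. Isolates approaching that level on Topas-LepR2 are virulent, while those matching the avirulent references, around 2–5, are avirulent. Then recalculate the frequency and consult field disease records before advising any switch.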